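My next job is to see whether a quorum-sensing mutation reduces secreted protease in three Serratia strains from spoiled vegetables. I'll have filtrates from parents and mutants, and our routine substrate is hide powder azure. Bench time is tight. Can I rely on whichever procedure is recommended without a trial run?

I can adopt parent comparisons, density normalization and reporting by substrate straight away. The substrate choice needs checking. In some clinical Pseudomonas aeruginosa backgrounds, hide inexplicably misses lasR protease losses that casein and elastin reveal, although it works in a reference pair. That doesn't establish how any of them behaves with Serratia.

So I'll try all three pairs on hide and milk agar, with parent dilutions to check responsiveness. I'll keep hide wherever it reproduces a milk loss, and report reduced clearing as reduced casein degradation even if hide doesn't move.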